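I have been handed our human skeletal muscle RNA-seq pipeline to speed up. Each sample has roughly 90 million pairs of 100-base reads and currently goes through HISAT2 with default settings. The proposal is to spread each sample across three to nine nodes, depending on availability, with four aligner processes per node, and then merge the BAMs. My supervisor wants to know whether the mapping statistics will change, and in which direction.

My first guess was that less junction evidence would mean more ambiguity. But the splice sites HISAT2 learns appear mostly to offer additional placements. A chunk misses some and calls a multimapped read unique. I should expect a percent or two more unique reads, around a tenth fewer secondary alignments and a nearly flat alignment rate. That would not demonstrate better accuracy.

Each process learns separately, so I really have 12 to 36 chunks, although tripling the count should not triple the shift. The evidence is narrow and the mechanism is inferred, so I need my own check.

I will align one typical sample whole, in 12 chunks and in 36. For unique reads and secondary alignments, I will compute 100 × (merged − unsplit) / unsplit. I will also match unique reads by name and mate, count changes of chromosome or position, and compare mismatch rates. Reversed or far larger shifts will need investigating.

For production, I will propose a few multithreaded processes, with their number fixed across samples regardless of node availability.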